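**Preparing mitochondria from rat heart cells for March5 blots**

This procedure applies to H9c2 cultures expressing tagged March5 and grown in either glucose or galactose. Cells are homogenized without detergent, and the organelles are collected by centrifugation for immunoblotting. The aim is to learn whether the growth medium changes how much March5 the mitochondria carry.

1. Homogenize quickly on ice with 10 µM NMS-873 in the buffer only. Substantial March5 can detach during preparation, possibly through p97, which this compound inhibits.
2. Include a vehicle preparation, because the inhibitor's individual benefit remains unproven.
3. Remove nuclei, then spin successively at 3,000 × g and 100,000 × g. Keep everything, since pellets alone can undercount mitochondrial March5.
4. Blot equal cell equivalents and divide soluble signal by the three fractions' total. A decrease with inhibitor suggests release after lysis.
5. Verify the location microscopically, because clean markers cannot exclude detachment.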